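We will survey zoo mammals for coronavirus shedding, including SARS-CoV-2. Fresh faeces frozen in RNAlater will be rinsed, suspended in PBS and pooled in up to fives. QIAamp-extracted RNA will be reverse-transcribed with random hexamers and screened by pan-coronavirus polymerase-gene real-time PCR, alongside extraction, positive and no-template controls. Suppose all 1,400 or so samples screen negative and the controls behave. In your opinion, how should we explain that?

The rinse deserves thought, because discarded liquid could carry virus away before your controls enter the process. However, RNAlater's concentrated salt tends to precipitate proteins, and much viral RNA will be embedded in faecal solids and shed cells. Briefly rinsing intact pieces should lose only a fraction, whereas hiding substantial shedding would take losses of orders of magnitude. Rinsing also removes salt, and PBS dilution and column washing reduce faecal inhibitors, so inhibition across every pool is unlikely.

Broad primers can also be less sensitive than a SARS-CoV-2-specific assay, and pooling five samples costs about 2.3 cycles. Together these could hide weak or late shedding. They are unlikely to hide an active outbreak, in which some sampled animals should be near peak load.

I would therefore take the result at face value: the animals were most likely not shedding appreciable coronavirus in their faeces when sampled, which is plausible for small, separated zoo groups. Report it as no coronavirus RNA detected, with the pooled detection limit and the numbers of animals and sampling dates. It does not exclude earlier infection, brief episodes between collections or infection confined to the airways. Serology would address past exposure.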